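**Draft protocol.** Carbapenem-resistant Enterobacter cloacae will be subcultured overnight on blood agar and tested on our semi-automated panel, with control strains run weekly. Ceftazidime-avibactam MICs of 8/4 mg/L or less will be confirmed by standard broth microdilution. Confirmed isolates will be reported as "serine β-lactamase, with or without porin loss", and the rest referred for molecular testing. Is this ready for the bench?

**Comments.** Referral here depends on a mechanism revealing itself in culture. Any such rule loses cases if the culture conditions hold that mechanism back, and controls that don't depend on it will pass regardless.

Metallo-β-lactamases (MBLs) require zinc, which appears to be too scarce in both panel and broth for some producers to test resistant. Those isolates would be reported under the wrong class and never referred. Even a confirmed susceptible result cannot exclude an MBL, so amend the draft before use:

1. List KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as likelier, and MBLs as "less likely, not excluded".
2. Test every isolate for NDM, VIM and IMP by PCR or lateral flow, preferably before ceftazidime-avibactam is started.
3. On finding an MBL, warn the treating team that the susceptible result is unreliable.
4. Since a susceptible carrier's gene may be broken, check activity before citing zinc. Run carbapenem inactivation with and without 5 mM EDTA. If the plain test is positive, a zone at least 5 mm larger with EDTA indicates an MBL.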